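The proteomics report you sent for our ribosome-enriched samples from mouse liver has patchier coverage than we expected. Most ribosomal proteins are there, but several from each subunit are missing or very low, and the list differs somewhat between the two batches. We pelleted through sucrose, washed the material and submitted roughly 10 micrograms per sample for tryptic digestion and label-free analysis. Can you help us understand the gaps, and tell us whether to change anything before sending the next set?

The likeliest explanation is that trypsin covers some ribosomal proteins poorly. Ten micrograms is ample, and scattered gaps in both subunits don't by themselves suggest a bad preparation. I'd consider these causes in order:

1. Small, basic proteins give few usable peptides. RPL41, RPL39, RPS29 and RPS30 are typical casualties. If your gaps are mostly proteins like these, a parallel Lys-C digest should help, although RPL41 may remain invisible.
2. Borderline peptides are sampled inconsistently. This is likely if the proteins that differ between batches have only one or two peptides. Searching both batches together with matching between runs helps, as does data-independent acquisition.
3. Protein grouping can hide entries. Check for RPL40 under Uba52, RPS30 under Fau, and RPS27A grouped with ubiquitin. Tissue-specific paralogues such as RPL3L aren't expected in liver.
4. Washing or handling may cause real losses. Suspect this if larger, normally well-covered proteins drop in one batch. Keep washes near 100 to 150 mM KCl with 5 mM magnesium, and avoid EDTA.

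Before sending more, compare the missing proteins with their lengths and peptide counts, and run retained material from both batches on a stained 15% gel. If the patterns match, keep your preparation unchanged and request both digests, with all samples processed together and a pooled reference. Any essential protein still missing can be checked by western blot or targeted mass spectrometry.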